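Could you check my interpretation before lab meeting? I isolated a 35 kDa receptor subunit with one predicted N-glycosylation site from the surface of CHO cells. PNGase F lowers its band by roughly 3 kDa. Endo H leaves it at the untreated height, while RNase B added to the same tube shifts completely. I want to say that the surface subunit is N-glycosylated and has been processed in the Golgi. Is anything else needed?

Your interpretation is sound, and you can present the blot you have.

The gap between these two digests needs a closer look when Endo H has actually cut. It then leaves one GlcNAc, and that 0.2 kDa can hold a small membrane protein slightly above its PNGase F product. With a sensitive glycoprotein, the neighboring lanes therefore test whether a gel can tell a single sugar from a bare chain. Your subunit stayed at its starting height while the control in the same tube was digested. Its glycan is resistant, so there is no one-sugar product to resolve.

Present the argument in the usual order. First, show the PNGase F shift as evidence of an N-glycan. Next, show the RNase B shift as evidence that Endo H was active. Finally, point to the subunit's resistance, which in these cells indicates processing in the medial Golgi or beyond. Describe the 3 kDa as an apparent shift, because migration reflects SDS binding, shape and charge as well as mass.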